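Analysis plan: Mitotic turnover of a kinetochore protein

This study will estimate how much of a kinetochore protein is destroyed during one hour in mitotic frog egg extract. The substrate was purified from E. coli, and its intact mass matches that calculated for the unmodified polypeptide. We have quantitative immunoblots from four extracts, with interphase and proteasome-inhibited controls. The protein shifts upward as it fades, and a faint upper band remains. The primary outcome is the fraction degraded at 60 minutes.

We will analyze the time courses as collected. Residual signal can be inflated when a substrate arrives already phosphorylated by reticulocyte lysate and so reaches a protected, hyperphosphorylated state early. That situation calls for a parallel portion treated with immobilized phosphatase. Our substrate never encountered lysate, and its mass shows that it starts without phosphates, so pretreatment would have nothing to remove. For each extract, the fraction degraded will be one minus the ratio of total signal at 60 minutes to total signal at zero, with the upper band included.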